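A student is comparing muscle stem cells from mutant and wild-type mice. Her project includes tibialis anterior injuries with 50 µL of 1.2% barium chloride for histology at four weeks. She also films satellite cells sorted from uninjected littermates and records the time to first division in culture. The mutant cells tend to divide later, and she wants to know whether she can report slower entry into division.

**1. How do these division times arise?**

Isolation and growth medium rouse resting satellite cells. The camera follows each cell from plating until it splits, so the interval reflects the cell's starting condition and its response to culture.

**2. When would injection volume distort such timings, and does it here?**

It matters when cells are collected or timed within about two days of a chemical injury. A 50 µL injection then kills a large share and delays the others, which makes 10 µL the better choice. Her filmed cells, however, came from uninjected animals and never encountered barium chloride. The injected mice supply only late histology, for which 50 µL is reasonable.

**3. How should she proceed?**

She should analyse the films in the ordinary way and leave the injury protocol alone. With isolation and culture conditions matched, she can compare time to first division between genotypes, treating mice as replicates and accounting for cells that die or never divide. If the difference holds across animals, she can report that mutant cells begin dividing later in culture.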